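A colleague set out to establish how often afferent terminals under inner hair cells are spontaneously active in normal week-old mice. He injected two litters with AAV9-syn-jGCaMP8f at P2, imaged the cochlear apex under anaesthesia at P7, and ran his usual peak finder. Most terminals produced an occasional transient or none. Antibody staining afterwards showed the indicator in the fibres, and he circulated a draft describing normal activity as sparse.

Small terminals yield few photons, so when indicator expression is weak, modest transients sink into noise. Staining shows that protein is present without establishing adequate live brightness. With this viral approach, he may detect only about a tenth of the events that transgenic labelling would reveal. He should remeasure the baseline in Snap25-GCaMP6s mice, or NeuroD1-Cre mice carrying Cre-dependent GCaMP6f, because sufficient expression matters more than a newer sensor. The expression explanation has not been tested alone, so he should also check whether his dimmer terminals have lower rates.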